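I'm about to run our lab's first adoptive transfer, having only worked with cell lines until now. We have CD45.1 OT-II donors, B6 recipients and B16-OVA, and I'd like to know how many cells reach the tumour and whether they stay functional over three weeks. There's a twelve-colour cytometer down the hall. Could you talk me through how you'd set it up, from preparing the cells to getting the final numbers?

I'd transfer Th1-polarised cells into established tumours, piloting with a few mice first. B16 expresses little MHC II without IFN-gamma, so expect modest tumour control.

1. With animal approval in place, inject 250,000 B16-OVA subcutaneously, seven days before transfer. Sex-match donors and hosts.
2. Negatively select donor CD4 cells from spleen and nodes. Culture for five days with IL-2, IL-12 (10 ng/ml) and anti-IL-4 (10 µg/ml), the first two on anti-CD3/CD28.
3. Check CD4 and Vα2/Vβ5 staining, then inject 1–2 million intravenously in 100 µl PBS. Keep untransferred controls for gating.
4. Harvest tumour, draining node and spleen from five mice each on days 3, 7 and 14. Tumours often reach humane limits before day 21, so that timepoint may need earlier transfer.
5. Weigh tumours, digest in collagenase IV (1 mg/ml) and DNase for 30 minutes at 37°C, then filter.
6. Stain a known fraction for viability, CD45.1, CD45.2, CD3, CD4 and CD8, then add counting beads. Count all live CD45.1+ CD3+ CD8-negative singlets as donors. Some may lose CD4 in tumours, so requiring it can undercount them and skew function towards cytokines over cytotoxicity. Multiply donor events by beads added over beads acquired, then divide by fraction stained and weight.
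7. Restimulate the remainder with OVA323–339, B6 splenocytes and brefeldin A for five hours, alongside unstimulated wells. Add IFN-gamma, TNF, IL-2, granzyme B, PD-1 and Foxp3 to the panel. Report all donors, then split by CD4, taking subset proportions from unstimulated wells.

If engraftment is poor, try 4–5 Gy the day before transfer. To study priming, use dye-labelled naive cells instead.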